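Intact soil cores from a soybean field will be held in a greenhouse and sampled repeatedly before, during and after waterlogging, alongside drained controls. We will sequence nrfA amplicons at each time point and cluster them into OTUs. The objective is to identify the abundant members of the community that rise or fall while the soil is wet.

A quick pass through FunGene's plain lineages would probably lump many leading responders together as unidentified Bacteria, hiding distinctions we need. That gap is known in agricultural field soil, and we expect it in these cores. We will therefore classify against nrfA references that include soil clones, prefixing every rank with the sequence's gene clade and using mothur's Wang method. Such a database leaves far fewer unclassified; whether through its labels or its closer sequences remains open. Each trajectory will carry its clade and deepest supported taxon, with clone-only matches reported simply as clades.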